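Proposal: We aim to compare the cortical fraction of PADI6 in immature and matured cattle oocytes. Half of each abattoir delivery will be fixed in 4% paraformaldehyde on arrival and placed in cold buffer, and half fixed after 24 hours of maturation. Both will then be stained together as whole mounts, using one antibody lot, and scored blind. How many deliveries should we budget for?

Review: One group spends a day longer in storage than the other. Unless preservation is complete, samples drift with time, and unequal waits become apparent group differences. Swab testing faces such drift: enzymes attack RNA in transit, whereas swabs placed directly in protease keep for days, probably because the attackers are digested.

Your immature oocytes are the ones in transit. If they acquire cortical signal meanwhile, maturation will seem to drive PADI6 inward, however many deliveries you use.

In mouse oocytes, overnight storage before staining, or lengthy primary incubation, can cause an artificial cortical ring, probably by letting poorly fixed protein move. Even there laboratories disagree, and for cattle it is only a suspicion. First compare immature cells stained at once with cells held for 24 hours. Plan to stain each group straight after fixation, starting with one hour per antibody at room temperature and verifying interior labelling against sections. Then calculate replication from the variation among promptly stained deliveries.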